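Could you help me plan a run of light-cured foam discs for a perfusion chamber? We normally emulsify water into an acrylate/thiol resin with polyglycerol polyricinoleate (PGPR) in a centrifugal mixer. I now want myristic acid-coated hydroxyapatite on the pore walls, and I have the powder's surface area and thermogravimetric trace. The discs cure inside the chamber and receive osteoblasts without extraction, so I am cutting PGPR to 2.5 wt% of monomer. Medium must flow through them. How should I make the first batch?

The key decision is when the PGPR goes in. Add it just before the last portion of water. Premixing it with particles can prevent a stable emulsion, probably by altering their wettability. Adding so little to the finished emulsion can leave closed pores that block perfusion. Between those points, most particles should be anchored, while the remaining water makes fresh interface for the surfactant.

1. Use a resin of about 6–7 cP and sieved particles near 50 nm.
2. Calculate coating coverage as fractional mass loss at 200–600 °C ÷ (acid molar mass × specific surface area). Aim for 17–38 µmol/m².
3. Disperse initiator and 8.5 wt% particles in the monomers, without PGPR, in your centrifugal mixer at 2,500 rpm for 2.5 minutes.
4. Separately dilute the PGPR with an equal mass of thiol taken from the recipe's total.
5. Measure 1% w/v aqueous calcium chloride to make about 68% of the total volume, and split it into three portions.
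6. Add the first two, shaking after each in 25-second bursts until incorporated. Shake by hand or on a slow reciprocating mixer, since the centrifugal mixer may fail to emulsify with particles.
7. Add the diluted PGPR, then the third portion. Shake until uniform and cure.

Look for windows between pores by electron microscopy of fractured discs, confirm surface mineral with alizarin red, and test cells on unextracted foam. Then adjust one stabilizer at a time. More PGPR opens pores but shrinks them and costs a little viability, while fewer particles open pores but weaken attachment. Keep the most open foam your cells tolerate.

The timing evidence is qualitative and comes from redox curing, and other labs' results are mixed. For your photocured resin, compare early, intermediate and final addition at the same dose before filling chambers.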